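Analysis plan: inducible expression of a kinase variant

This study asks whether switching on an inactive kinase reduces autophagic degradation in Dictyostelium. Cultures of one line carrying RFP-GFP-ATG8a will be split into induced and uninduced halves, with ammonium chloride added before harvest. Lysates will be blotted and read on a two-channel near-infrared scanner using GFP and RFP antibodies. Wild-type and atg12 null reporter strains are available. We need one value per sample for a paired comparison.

The expected product is RFP-GFP in one piece, visible in both channels near 54 kDa. Under ammonium chloride, this species can accumulate through autophagy while free GFP stays undetectable. Treating every two-color band as undigested material and scoring only GFP at 27 kDa would put both halves of each culture near zero and mask any effect of induction.

1. Both halves and the reference strains will receive 100 mM NH4Cl twice, for two hours each, to slow lysosomal digestion and let product build up. Untreated portions will be run alongside.

2. We will calculate fragment masses from our construct, including linkers, and scan the entire 20–100 kDa region.

3. Bands will be assigned by size and reactivity. The full-length reporter, near 70 kDa, should bind both antibodies and also anti-ATG8a, if available. The 54 kDa product should bind only the GFP and RFP antibodies.

4. We will accept that product only if it is weaker in the atg12 null than in wild type. Residual signal is allowed. This check is required because the expected pattern derives from a single construct and treatment.

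5. Both bands will be measured in the anti-GFP channel after background subtraction, giving fraction cleaved = RFP-GFP / (RFP-GFP + full-length reporter). The RFP channel will serve only for identification.

6. The 27 kDa position will be examined. Free GFP will enter both numerator and denominator only if it is detected and the controls show autophagy dependence. Its absence will not exclude a blot.

7. We will compare the NH4Cl-treated induced and uninduced fractions within each culture. The fraction is a suggested index and will not be reported as an absolute rate.

8. Live imaging will provide a cross-check, calculated as red-only puncta / (red-only + yellow puncta). We expect the two measures to agree in direction, without requiring equal fold changes.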